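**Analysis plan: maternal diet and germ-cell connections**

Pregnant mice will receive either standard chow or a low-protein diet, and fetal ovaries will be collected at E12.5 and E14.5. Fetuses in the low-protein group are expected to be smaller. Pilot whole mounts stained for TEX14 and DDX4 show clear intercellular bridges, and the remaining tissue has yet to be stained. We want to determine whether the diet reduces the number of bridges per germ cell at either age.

**Primary marker.** Bridges will be defined by RacGAP. TEX14 is recruited after a bridge forms and normally labels about half of bridges at E12.5 and around 90% at E14.5. If the diet merely delays recruitment, a TEX14 count would falsely suggest lost connections. Requiring both markers would have the same effect, since TEX14-positive bridges are a subset of RacGAP-positive ones.

**Steps.**

1. We will co-stain RacGAP, TEX14 and DDX4, adding a membrane marker where possible. Because bridges are about 1 µm wide, z-steps will be 0.5 µm or less.
2. With TEX14 hidden, a scorer blind to diet will mark every RacGAP ring, or bar in side view, joining two germ cells. Each position will be confirmed in three dimensions to exclude ordinary midbodies and remnants.
3. The scorer will then reveal TEX14 and grade each bridge as absent, partial or complete. Partial labeling will count as positive, because early TEX14 is patchy.
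4. For each ovary, we will record bridges (B), their TEX14-positive subset (T) and germ cells (N) within one volume.
5. We will compare diets at each age, accounting for litter. The primary outcome is B/N. We will also report connections per cell, 2B/N, and maturity, T/B.
6. We will confirm that nearly all TEX14-positive bridges carry RacGAP, and troubleshoot the staining if they do not.

**Interpretation.** Lower B/N will indicate fewer bridges. Lower T/B with unchanged B/N will indicate delayed maturation. The pilot counts cannot distinguish these, because T/N = (B/N) × (T/B), and will be reported only as "TEX14-positive bridges."

**Limits.** The expected percentages have little replication and may vary with antibodies and staging, so we will measure T/B in every group. Staining cannot show that each RacGAP-only ring is open or will persist. We will not infer cyst size, which requires sparse lineage labeling.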